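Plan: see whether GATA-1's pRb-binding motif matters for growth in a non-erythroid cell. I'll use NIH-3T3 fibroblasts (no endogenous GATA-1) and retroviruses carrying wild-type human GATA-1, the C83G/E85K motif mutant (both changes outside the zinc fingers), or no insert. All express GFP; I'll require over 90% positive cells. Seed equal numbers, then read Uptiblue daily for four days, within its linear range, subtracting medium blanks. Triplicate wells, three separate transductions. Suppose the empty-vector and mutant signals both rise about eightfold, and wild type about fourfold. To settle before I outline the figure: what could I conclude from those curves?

An eightfold rise is three doublings and a fourfold rise is two, so wild type would be growing at about two-thirds of the control rate. Retroviral infection, GFP and dye exposure are shared by all three groups, and the small untransduced fraction would only slightly soften the difference.

I should consider whether the substitutions simply cripple GATA-1, since absent protein would also resemble empty vector, and GFP does not measure GATA-1 abundance. However, the mutant would have to lose enough protein or activity to erase the whole effect. Two changes in a flexible region outside the zinc fingers are unlikely to unfold it or abolish DNA binding. They do flank Met84, the start of the short isoform, but should leave initiation at the upstream start intact. I would put a western beside the curves to confirm comparable full-length protein.

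I also remember that Uptiblue measures reducing activity. Wild type would need to halve that activity per cell progressively over the assay to mimic this result, because a constant difference cancels in the fold change. Fewer cells is the likelier explanation, although slower division and increased death would look alike.

I would conclude that wild-type GATA-1 restrains NIH-3T3 growth and that, given comparable expression, this requires an intact pRb-binding motif but no erythroid background. I would plot the three curves as fold change in Uptiblue signal on a log axis. They are consistent with action through pRb, while claiming pRb dependence itself would need binding and depletion experiments.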